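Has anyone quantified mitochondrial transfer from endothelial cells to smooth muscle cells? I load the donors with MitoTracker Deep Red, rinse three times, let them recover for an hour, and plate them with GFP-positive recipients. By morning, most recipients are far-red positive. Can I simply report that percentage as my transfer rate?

Not yet. Donors continue leaking MitoTracker well beyond an hour, and it stains the recipients' own mitochondria, imitating transfer. Your three rinses mostly removed external dye.

Repeat with donors stained a day ahead. Give them a PBS rinse and five medium washes, then **keep them attached in dye-free medium overnight, ideally for 24 hours**. Wash twice more after harvesting.

Evidence for that timing is limited, so also culture stained donors above recipients in a 0.4 µm insert throughout the assay. Those recipients should be no brighter than ones given unstained donors.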